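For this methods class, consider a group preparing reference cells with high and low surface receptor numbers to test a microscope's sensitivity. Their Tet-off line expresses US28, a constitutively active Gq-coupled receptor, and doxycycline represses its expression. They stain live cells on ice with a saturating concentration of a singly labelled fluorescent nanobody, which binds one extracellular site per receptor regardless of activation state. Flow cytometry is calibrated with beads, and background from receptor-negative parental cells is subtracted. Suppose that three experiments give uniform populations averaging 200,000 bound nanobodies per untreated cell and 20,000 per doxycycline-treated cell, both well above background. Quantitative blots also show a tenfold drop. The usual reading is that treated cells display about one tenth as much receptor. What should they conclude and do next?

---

The question is whether bound nanobodies track surface receptors equally well at both expression levels. What makes me pause is that US28 signals constitutively and, as I know from its general biology, internalises continually, with much of it residing inside the cell. Lowering expression could change the fraction at the surface, so a tenfold drop on a blot would not settle the matter. But the flow measurement uses intact cells on ice, where the nanobody cannot cross the membrane and endocytosis is largely stopped. It reads the surface pool directly, and the blot simply agrees.

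Might different levels of signalling shift the receptor between conformations and alter binding? That would matter with a probe that preferred one state, but this one binds a single site regardless of activation. Saturation removes dependence on modest affinity differences, and one label per nanobody keeps the counting simple. Quenching between crowded dyes seems unlikely too, since 200,000 receptors over roughly a thousand square micrometres are, on average, about 70 nanometres apart. Clustering could bring some closer, but the matching blot ratio gives no hint of distortion.

Could the lower average conceal a mixture, with a tenth of the cells escaping repression and the rest blank? That would ruin a sensitivity reference, but the populations are uniform. Nor is the low value a fragile remainder after subtraction, because it sits well above the parental background and recurs in three experiments. An error in the bead scale would shift both absolute numbers while largely cancelling from their ratio.

Finally, Gq activity or doxycycline might change cell size or physiology. That could matter for a claim about signalling or receptors per unit area. The claim here concerns receptors per cell, and these cells only need to carry a known amount of label.

So I am confident that the usual reading holds. Treated cells display about one tenth as much receptor, roughly 20,000 against 200,000. The group should take the two populations, prepared and stained in the same way, and get on with testing the microscope.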